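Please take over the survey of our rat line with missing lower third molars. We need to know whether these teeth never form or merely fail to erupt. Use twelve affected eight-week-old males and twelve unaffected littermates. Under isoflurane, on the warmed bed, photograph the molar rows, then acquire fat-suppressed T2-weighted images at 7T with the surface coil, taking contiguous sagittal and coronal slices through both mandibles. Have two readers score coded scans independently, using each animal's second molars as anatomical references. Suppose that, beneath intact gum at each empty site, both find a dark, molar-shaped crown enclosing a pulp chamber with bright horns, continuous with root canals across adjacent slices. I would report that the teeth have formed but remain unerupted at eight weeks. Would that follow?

Mineralised tissue loses its signal long before a conventional T2-weighted echo is collected, so enamel, dentine and compact bone all appear dark. A dark patch alone could therefore be dense bone at a site where no tooth developed. Your proposed finding is much more specific, however. Bright pulp horns inside a molar-shaped crown, continuing into root canals across slices, are an arrangement that marrow spaces, a cyst or the mandibular canal would be very unlikely to imitate.

Size is the next question. A rat lower third molar is roughly two millimetres long, with a chamber approaching a millimetre across and canals of a few tenths or less. A surface coil at 7T can give roughly 0.1 mm resolution in plane, with slices several times thicker. Fine canals could blur away, which would weaken a negative finding, but blurring is unlikely to create coherent tooth anatomy in two planes. The second molar shows what real pulp looks like under the same conditions. The incisor runs nearby and also contains bright pulp, but it forms one long curved cavity, readily distinguished from a horned chamber with separate roots on contiguous slices.

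Age does not undermine the reading either. Rat third molars normally erupt at around five weeks, so eight weeks leaves a margin of roughly three, and the littermates confirm the normal state in your line. A tooth that had erupted and then been lost or broken would leave a healed socket or root fragments, rather than a whole crown beneath intact gum. Later eruption remains possible, and the scans cannot establish that the enamel is normal, but your wording claims neither permanent failure nor normal tooth quality.

Your conclusion would follow, and I would go ahead as planned. With that anatomy identified by both readers at each empty site, I am confident that the risk of misidentification is small and that you can report the teeth as formed but unerupted at eight weeks.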